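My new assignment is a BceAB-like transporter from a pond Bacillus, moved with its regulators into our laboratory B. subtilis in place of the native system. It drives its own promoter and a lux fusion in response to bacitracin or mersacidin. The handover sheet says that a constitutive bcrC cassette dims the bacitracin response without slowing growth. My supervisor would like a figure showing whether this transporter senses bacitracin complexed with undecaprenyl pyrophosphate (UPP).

What would make that figure convincing? Two bars won't, because a cell overloaded with this phosphatase can grow perfectly and still lose half its signal nonspecifically. I'll label the existing observation inconclusive.

The central panel must show whether the curve moves along the dose axis. Removing bcrC should let UPP pile up, which may expose that movement better than depletion does. I need parent, knockout and cassette strains across bacitracin doses that spare growth, including none. I'll plot early steady-state light per OD both raw and rescaled to each strain's own 0–100%, then test whether the fitted half-maximal doses differ.

Beside it goes the same panel for mersacidin, whose target is lipid II. A leftward shift of unchanged shape for bacitracin alone would argue for UPP dependence. If both drugs merely lose height and the rescaled curves overlap, I have a general effect.

Reports from other laboratories conflict, and I'm only inferring UPP levels. To check that the logic holds here, I'll put bcrC back and also repeat with the transporter under an independent promoter, removing its feedback.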